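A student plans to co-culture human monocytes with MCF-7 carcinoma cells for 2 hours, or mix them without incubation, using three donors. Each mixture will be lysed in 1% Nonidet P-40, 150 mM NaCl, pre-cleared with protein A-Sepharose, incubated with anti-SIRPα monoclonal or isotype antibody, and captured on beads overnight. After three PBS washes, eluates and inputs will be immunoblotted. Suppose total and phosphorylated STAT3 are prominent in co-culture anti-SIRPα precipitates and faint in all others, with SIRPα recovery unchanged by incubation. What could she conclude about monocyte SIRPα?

If the conclusion proved wrong despite clean controls, the likeliest hidden step would be the overnight incubation in lysate. The unincubated mixture shows that proteins from resting cells do not associate appreciably after lysis, but it cannot test proteins modified during co-culture. Activated STAT3, including some from MCF-7 cells, could therefore join SIRPα in the tube. To explain a prominent band, however, binding would have to occur efficiently in dilute detergent extract while scarcely occurring in monocytes, where both proteins are far more concentrated and accessible to each other. That is possible, but it is the less likely reading.

The antibody also cannot tell which cell supplied the SIRPα. Monocytes express it abundantly, whereas MCF-7 cells should contribute little, so a minor tumour pool would have to carry most of the STAT3 to mislead. Nonspecific capture is a weaker concern still, since sticky activated STAT3 would also appear in the co-culture isotype precipitate.

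She could reasonably conclude that two hours with MCF-7 cells increases the association of monocyte SIRPα with a complex containing STAT3, including phosphorylated STAT3. Unchanged SIRPα recovery means that more STAT3 is recovered per receptor. The result does not establish direct binding, or that SIRPα causes STAT3 phosphorylation.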